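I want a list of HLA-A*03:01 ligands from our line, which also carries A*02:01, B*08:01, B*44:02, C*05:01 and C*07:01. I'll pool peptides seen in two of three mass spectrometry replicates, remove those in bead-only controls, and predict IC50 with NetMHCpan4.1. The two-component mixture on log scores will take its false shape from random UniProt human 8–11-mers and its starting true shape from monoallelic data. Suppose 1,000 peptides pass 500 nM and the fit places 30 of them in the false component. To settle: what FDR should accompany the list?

The fitted estimate is 30 divided by 1,000, or 3%. It holds if peptides that are not A*03:01 ligands pass 500 nM about as often as the false component predicts.

Most of those peptides will be ligands of the other five alleles, which are not random sequences. A*03:01 favours an aliphatic residue at position 2 and, especially, lysine or arginine at the C terminus. A*02:01 shares the position 2 preference but selects aliphatic C termini, while B*08:01, B*44:02, C*05:01 and C*07:01 also mainly select hydrophobic or aromatic ends. None belongs to the A3 supertype. Their ligands may shift the low-scoring bulk somewhat, but doubling the FDR would require about 30 extra peptides above the threshold. That is unlikely, since these ligands are depleted of basic C termini, which occur in roughly a tenth of random peptides. The random null could even be slightly conservative.

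Handling could matter if it introduced peptides with that same anchor. Trypsin used for harvesting, or tryptic carryover on the column, would supply lysine- or arginine-ended sequences that could recur across replicates. However, no digestion is described, harvesting trypsin is normally washed away, and bead-only subtraction removes much of the shared background. Survivors would also need the right length and other favourable residues. Ordinary acid elution and reversed-phase cleanup alter recovery but do not create this motif, so there is no particular reason to expect dozens of such impostors.

The list should be reported as 1,000 predicted A*03:01 ligands at IC50 below 500 nM, with a model-estimated FDR of about 3%, corresponding to roughly 30 false assignments. This describes assignment to the allele, and the spectrum identification FDR from the database search should be stated separately.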